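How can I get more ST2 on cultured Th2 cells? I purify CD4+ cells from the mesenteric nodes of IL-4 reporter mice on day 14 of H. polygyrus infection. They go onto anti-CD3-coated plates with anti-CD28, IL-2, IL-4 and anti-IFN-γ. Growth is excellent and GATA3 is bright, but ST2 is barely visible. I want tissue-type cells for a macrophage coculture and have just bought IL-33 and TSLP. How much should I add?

**Best answer:** Take out the anti-CD3/CD28 before adding anything. The worms have already primed your Th2 cells, and further receptor stimulation suppresses the phenotype you want. IL-33 on top of your present recipe will help a little, but you will get a smaller percentage and fewer ST2+ cells than without those antibodies.

Start again with fresh total CD4+ cells in uncoated 12-well plates, using 1.2 mL of complete RPMI per well at 0.5 million cells/mL. Give them human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL from the outset. You can drop IL-4 and anti-IFN-γ. After five days, expect ST2 on about half of the IL-4-expressing cells.

Your TSLP will improve yield only if you also buy IL-25. Use 25 ng/mL of each, bearing in mind that less is known about cells grown that way.

Keep your old condition and an IL-2-only well as controls. Judge them by GATA3+ST2+FOXP3− cells per well and amphiregulin in the supernatant, since vigorous growth alone says little about identity.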